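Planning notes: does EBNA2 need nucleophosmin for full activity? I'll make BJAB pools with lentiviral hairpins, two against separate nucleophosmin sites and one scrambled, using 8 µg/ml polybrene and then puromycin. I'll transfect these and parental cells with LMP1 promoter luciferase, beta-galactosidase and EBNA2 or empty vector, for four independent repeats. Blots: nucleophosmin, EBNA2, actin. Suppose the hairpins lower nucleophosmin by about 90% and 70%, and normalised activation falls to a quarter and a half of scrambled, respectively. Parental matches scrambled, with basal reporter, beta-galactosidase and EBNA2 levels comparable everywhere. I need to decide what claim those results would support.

Let's follow a cell through this. It meets polybrene and virus, survives puromycin, and then lives for days with little nucleophosmin before we transfect it. Scrambled cells share the handling and match parental cells, so that history isn't driving the difference.

Could nucleophosmin loss leave it too short of ribosomes, or too sick, to make reporter? We'd need a twofold to fourfold defect, and one that large should show in basal luciferase, beta-galactosidase or EBNA2. All three hold steady, so the cell is still expressing plasmids competently when we measure it.

Could the hairpins be hitting something else? Two separate sequences would need to cause the same selective defect, in the order of their knockdown strength. That is unlikely, although a hairpin-resistant rescue would strengthen the case.

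We can therefore claim that nucleophosmin is needed for full EBNA2 activation of the LMP1 promoter reporter in BJAB cells, with roughly 70% and 90% depletion reducing activation by 50% and 75%, without lowering EBNA2 levels. The remaining activity could reflect residual nucleophosmin or partial independence from it. Whether it acts directly, and whether the same holds at the native viral promoter, would take further experiments.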